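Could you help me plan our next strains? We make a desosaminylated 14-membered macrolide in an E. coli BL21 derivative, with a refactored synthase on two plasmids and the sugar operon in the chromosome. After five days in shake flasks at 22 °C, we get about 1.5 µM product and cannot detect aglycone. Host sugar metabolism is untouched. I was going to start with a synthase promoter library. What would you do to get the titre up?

I would hold the library until you know how much output the sugar pathway costs you. Adding it can cut polyketide production drastically and still leave conversion complete, so your clean chromatogram is compatible with a large gain from sugar engineering.

1. Grow your producer alongside an otherwise identical strain lacking the sugar genes. Use separate standard curves and recovery checks for aglycone and glycoside, as the amino sugar alters ionization and partitioning.

2. Calculate R = (glycoside + remaining aglycone) / (aglycone in the control), using molar concentrations. If the control made 45 µM, for example, R would be 1/30. Read that as roughly thirtyfold headroom, with no promise of recovering it all. If R is near one, return to the synthase.

3. If R is low, inactivate rmlC, wecDE and vioAB, after checking which your host has. They drain TDP-4-keto-6-deoxy-D-glucose, the precursor of your sugar. Leave rmlA and rmlB working, since they produce it. This is the most valuable change and may give around tenfold.

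4. Have the assay ready to cover 0.5 to 30 times the parent titre, or 0.75 to 45 µM for you. Extend it to 150 µM when combining changes. Inject your usual dilution plus further tenfold and hundredfold dilutions.

5. In the deletion host, try a plasmid copy of the sugar operon on top of the integrated one. Don't count on lighter expression to help, since fewer copies can lower titre while the drains remain.

6. Now tune an editing thioesterase and restore the native docking domains. Expect modest gains, perhaps twofold together.

Compare every new strain with its parent in biological triplicate, choose by absolute glycoside titre, and update R. These expectations rest on one pathway and host lineage, and nobody has established why output falls, so let your own first deletion comparison set your targets.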